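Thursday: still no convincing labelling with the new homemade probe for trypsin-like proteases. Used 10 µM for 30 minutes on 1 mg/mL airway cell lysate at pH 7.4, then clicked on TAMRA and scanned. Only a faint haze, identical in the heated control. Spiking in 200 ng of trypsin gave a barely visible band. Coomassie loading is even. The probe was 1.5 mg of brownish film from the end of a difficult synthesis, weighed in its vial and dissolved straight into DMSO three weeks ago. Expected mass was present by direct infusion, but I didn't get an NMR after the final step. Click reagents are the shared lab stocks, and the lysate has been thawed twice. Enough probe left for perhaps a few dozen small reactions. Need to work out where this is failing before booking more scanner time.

My best bet is that the stock contains much less active probe than I think, through impurity or decomposition. Weighing a film in its vial is unreliable, and direct infusion says nothing about purity. Failed click chemistry comes next. Since 200 ng of active trypsin should be bright, the lysate can't be my first suspect.

I can test the probe without the scanner by incubating about 20 nM trypsin with nominal 0, 1, 10 and 100 µM probe for 30 minutes at matched DMSO, then adding a chromogenic or fluorogenic substrate. The blank also checks my trypsin. I'll run LC-MS with UV on a microlitre of stock too. Poor inhibition with a messy trace means repurifying or remaking, while a clean trace suggests an intrinsically slow probe needing more time or a redesign.

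If it inhibits well, I'll test the click on a known clickable protein sample, comparing shared stocks with fresh ones: 1 mM copper sulfate, 100 µM TBTA, 1 mM TCEP and 25 µM TAMRA partner for an hour. I'll use PBS without EDTA and check that the azide and alkyne are correctly paired.

That gel can also carry trypsin with and without lysate, plus FP-TAMRA as a positive control. If only the lysate suppresses labelling, I'll prepare it fresh without protease inhibitors and try concentrated conditioned medium. Meanwhile, I'll freeze the probe in single-use aliquots.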